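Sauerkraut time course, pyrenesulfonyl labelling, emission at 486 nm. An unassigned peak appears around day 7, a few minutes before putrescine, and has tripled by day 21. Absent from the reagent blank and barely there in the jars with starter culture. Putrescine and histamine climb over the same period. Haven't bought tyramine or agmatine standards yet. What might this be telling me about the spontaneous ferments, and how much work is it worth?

It most likely reflects amine production by wild bacteria that your starter suppresses, and it may simply be more histamine. With this label, histamine can give three peaks, apparently isomers, two of them ahead of putrescine. Checking takes an afternoon. Anything further is worth two or three days at most, as the histamine and putrescine results already make the main point.

Emission at 486 nm favours molecules carrying two pyrenes, so another diamine is also plausible, such as 1,3-diaminopropane. An abundant singly labelled compound could also show there, including agmatine or incompletely labelled putrescine. Tyramine is common in sauerkraut, but its doubly labelled form should elute after putrescine.

1. Run histamine alone at two concentrations, searching the whole gradient, and spike it into an extract before labelling. If your unknown matches and grows, recalculate histamine from the sum of its peaks in both standards and samples.
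2. Otherwise, rerun a day 21 sample at 385 and 486 nm. A much higher 385 to 486 ratio than putrescine's suggests a single label.
3. Relabel that extract diluted fivefold, checking that the pH is about 9.6. If the peak shrinks relative to putrescine, acid or reagent shortage is limiting the labelling, and your putrescine results may be low.
4. Buy tyramine, which you should measure anyway, plus agmatine and diaminopropane if still needed. Run each alone and spiked into extract, confirming any match with a second gradient.

If nothing matches, report it as an unknown by relative area and freeze some extract. I would only pursue LC-MS if its identity matters to your conclusions.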